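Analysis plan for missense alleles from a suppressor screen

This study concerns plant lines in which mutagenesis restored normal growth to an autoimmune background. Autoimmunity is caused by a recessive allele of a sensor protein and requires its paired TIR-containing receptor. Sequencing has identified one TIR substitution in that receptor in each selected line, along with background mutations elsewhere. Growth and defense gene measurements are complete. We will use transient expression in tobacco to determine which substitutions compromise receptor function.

Classification will rest on two assays, one of the isolated TIR fragment and one of the full-length pair. The pair alone is insufficient because, when overexpressed, it can support cell death with a defective TIR domain, even across different triggers. It might miss something like a third of impaired alleles, although that figure is very uncertain.

1. We will establish a wild-type fragment that reliably triggers death and introduce every substitution into both formats. If no fragment is autoactive, or a change lies outside it, the fragment assay will be recorded as inapplicable.

2. Fragments will be expressed alone in Nicotiana tabacum and scored at about three days. Every leaf will carry wild-type fragment and GFP controls.

3. Full-length variants will be tested with the autoactive sensor, omitting the wild-type sensor because it suppresses autoactivity. A separate mixture will contain wild-type sensor and effector. Wild-type receptor will be the reference for both.

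4. Both formats will be immunoblotted before tissue collapse. Poor accumulation will be reported separately from defective signaling.

5. A reproducible reduction in death in either format, with normal accumulation, will be classified as impairment. Reduction in both will be considered the strongest evidence. Reduction confined to the fragment will be reported as a TIR signaling defect undetected by the full-length assay. Candidate passenger status will require activity in both.

6. Lines with discordant results or candidate passengers will be crossed to a sensor knockout and to a knockout of both genes. Suppression will be attributed to the receptor mutation if the former cross gives stunted, defense-expressing progeny and the latter gives healthy progeny.

How often the fragment flags substitutions that plants tolerate is unknown. The crosses will check this for our alleles, and a known neutral variant will be included if available.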